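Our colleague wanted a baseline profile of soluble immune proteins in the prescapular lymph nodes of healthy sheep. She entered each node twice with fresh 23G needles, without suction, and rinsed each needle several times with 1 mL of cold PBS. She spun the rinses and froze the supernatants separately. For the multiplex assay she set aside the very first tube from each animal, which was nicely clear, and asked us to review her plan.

Assay the first rinse of the second pass instead, even if it looked pink. A needle holds only microliters, so rinsing dilutes its contents about a hundredfold, and poor recovery can matter more than blood. First passes tend to give weaker, more variable profiles. To check carryover, fill an identical needle with the same sheep's blood, rinse with 1 mL of PBS, and process identically. Count proteins detected in the aspirate but not this control. The evidence is thin and comes from humans, so compare both passes in a few sheep first.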